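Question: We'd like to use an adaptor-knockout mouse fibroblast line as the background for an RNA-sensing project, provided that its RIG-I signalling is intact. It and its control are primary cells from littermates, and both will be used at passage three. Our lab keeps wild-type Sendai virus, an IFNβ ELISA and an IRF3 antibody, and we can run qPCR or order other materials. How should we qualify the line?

Best answer: The usual worry is that separately immortalised lines drift apart in their interferon responses, but yours are primary littermate cells at matched passage.

I would think harder about certifying a whole branching pathway with a trigger that also tampers with it. Such a trigger shows how cells respond under its own interference, and a component that matters under other conditions may make no visible difference there. Reading only one branch narrows the view further.

The materials on your shelf would set up just that test, since Sendai brings its C and V antagonists with it. Fibroblasts without TRAF6 give normal interferon with this virus despite a real signalling defect, possibly because of those antagonists, although the mechanism is unsettled. Your antibody offers limited protection, as IRF3 can dimerise normally even when interferon falls. Whether your adaptor behaves similarly is unknown, but if it does, you would build the project on a defective background.

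A full interferon response to wild-type Sendai cannot establish that RIG-I signalling is intact, so qualify the line with a panel. Run that virus beside an established C- or V-deficient strain, matching dose and harvest time. Include Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA, which carries no viral proteins. Measure secreted IFNα, IFNβ and IL-6. Alongside IRF3 dimers, use qPCR to follow IκBα for NF-κB and the IFNα subtypes other than α4 for IRF7. Start sampling early, because an IFNα transcript difference can reverse by 24 hours. Accept the line if it tracks its control throughout.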